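Disabling one function often disables another that depends on the same part. Today's reading concerned a membrane protease whose catalytic aspartates also help it hold and protect an uncut partner. Mutate them and the protection disappears, which wrongly suggests that cutting is what keeps the partner abundant.

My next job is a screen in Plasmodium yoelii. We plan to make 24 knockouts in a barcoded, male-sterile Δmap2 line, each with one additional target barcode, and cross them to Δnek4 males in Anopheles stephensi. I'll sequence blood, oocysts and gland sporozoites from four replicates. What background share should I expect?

Half, if the deletion touches nothing but male fertility, which is the kind of assumption that fails for the aspartates. Male fertility corresponds to cutting, and any role after fertilization to the overlooked binding. Losing that role could shrink the background and flatter every target's share of total reads.

In P. berghei, this cross gives a firm 50% in blood but a reduced, unsteady share in oocysts and sporozoites, perhaps through poor sporozoite development. That evidence is narrow, and my parasite and mosquito both differ, so I can only suspect a repeat. I'll propose Δhap2 and pilot it beside Δmap2 through to glands. At every stage I'll divide background reads by background plus target reads, keeping a donor only if it stays near half with blood-like scatter.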